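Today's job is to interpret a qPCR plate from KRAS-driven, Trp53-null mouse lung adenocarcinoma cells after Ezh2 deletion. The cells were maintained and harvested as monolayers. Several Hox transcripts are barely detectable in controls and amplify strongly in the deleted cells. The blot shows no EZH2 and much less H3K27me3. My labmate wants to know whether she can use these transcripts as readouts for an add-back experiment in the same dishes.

Hox genes become misleading readouts when this cancer is grown as tumoroids, where leftover H3K27me3 persists at their promoters, or as tumors, where they also stay off. Her cells are monolayers, and the next experiment will be too. Derepression is the expected response there, the transcripts are clearly present, and the blot independently confirms the knockout. I will tell her to go ahead. She should normalize to stable reference genes and compare empty vector, wild-type EZH2 and an inactive mutant, expecting only the working enzyme to lower methylation-dependent transcripts.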